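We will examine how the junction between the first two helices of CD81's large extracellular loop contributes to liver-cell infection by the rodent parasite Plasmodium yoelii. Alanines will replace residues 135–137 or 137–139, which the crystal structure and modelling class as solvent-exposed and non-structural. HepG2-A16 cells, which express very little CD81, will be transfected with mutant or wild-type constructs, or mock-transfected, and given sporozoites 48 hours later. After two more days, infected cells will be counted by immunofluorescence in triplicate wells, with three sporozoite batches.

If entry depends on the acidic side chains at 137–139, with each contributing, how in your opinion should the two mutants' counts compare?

The two substitutions overlap at residue 137. Replacing 135–137 removes one of the three acidic side chains and leaves 138 and 139, whereas replacing 137–139 removes all three. If each contributes to entry, both mutants should be impaired, to different degrees.

The count reports cells containing parasite antigen two days after exposure, so it reflects entry followed by survival. Sporozoites can also traverse cells or remain outside them, potentially giving signal without productive entry. By two days, however, developing liver forms are distinguishable from residual sporozoites, and P. yoelii infects HepG2-A16 cells poorly without added CD81. Background would have to approach the wild-type count to conceal the overall effect. That is unlikely, and the mock wells measure it directly.

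A mutant could also lower the count by folding badly or reaching the surface inefficiently. To create or reverse the ranking, the constructs would have to differ substantially in functional surface CD81. Alanines at exposed, non-structural positions, with the loop's disulfides preserved, make that unlikely, and staining intact cells with a conformation-sensitive antibody that binds away from the junction would check it. If these side chains played no part in entry, both normally displayed mutants should give counts near wild type.

The expected order is therefore wild type highest, the 135–137 mutant intermediate, and the 137–139 mutant lowest, possibly close to mock. The 135–137 mutant should lose some activity because it lacks the acidic residue at 137, so it is not a neutral control. The gaps cannot be predicted numerically because the contributions need not be equal or additive, and a particularly large contribution from 137 would bring the two mutants closer together.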